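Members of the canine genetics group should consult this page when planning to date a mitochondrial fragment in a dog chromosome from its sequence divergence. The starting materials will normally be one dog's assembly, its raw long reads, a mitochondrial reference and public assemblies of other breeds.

1. Compare the locus's mitochondrial identity across many independently built assemblies. In pigs, certain insertions read about 98% in some and 90% in most, looking fivefold younger. Dog dates would suffer too if this extends to them, which remains open.
2. Check copies several points higher against raw long reads anchored in unique flanks, because anchoring excludes true mitochondrial reads. If their consensus is more diverged, try dating it first.
3. Never date from an outlier alone, because all copies share one age. Without reads, choose the widely shared lower identity.
4. If identities agree, date normally.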